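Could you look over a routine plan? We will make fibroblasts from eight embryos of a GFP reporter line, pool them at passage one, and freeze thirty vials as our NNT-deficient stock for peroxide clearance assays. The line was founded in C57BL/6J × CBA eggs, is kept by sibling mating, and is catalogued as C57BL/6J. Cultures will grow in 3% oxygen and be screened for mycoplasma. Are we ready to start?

You are inferring one gene's state from the catalogue description of a line with two ancestries. Backcrossing dilutes the second ancestry without necessarily removing it, and whatever remains can differ between littermates.

Here C57BL/6J supplies the Nnt deletion, while CBA could have supplied a working copy. If any embryo inherits one, your supposedly deficient pool will contain NNT, and you could credit its share of peroxide clearance to other enzymes.

For your line this is only a suspicion. In K18-hACE2, another transgenic called C57BL/6J, Jackson-derived animals can carry intact Nnt even after further backcrossing, probably because of their hybrid founders. Paperwork cannot establish that such a mouse lacks the protein.

So add one step before pooling. Keep a piece of each embryo, culture the eight separately, and type them with a PCR that detects both Nnt alleles. Combine only the cultures that are homozygous for the deletion, and enter that genotype in the freezer record alongside the strain name.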